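A kinase assay is meant to establish whether an enzyme phosphorylates a particular protein. I've been reading that a kinase bearing a GST purification tag can label a substrate that it ignores once the tag is cleaved. The reason is unresolved, and both positive and inactive-enzyme controls miss it.

Antibody targeting has a comparable trap. A small peptide coupled to an antibody can bind mouse immune cells on its own account, so cells lacking the intended receptor stain too. Each time, the native molecule gets credit for something that depends on its attachment.

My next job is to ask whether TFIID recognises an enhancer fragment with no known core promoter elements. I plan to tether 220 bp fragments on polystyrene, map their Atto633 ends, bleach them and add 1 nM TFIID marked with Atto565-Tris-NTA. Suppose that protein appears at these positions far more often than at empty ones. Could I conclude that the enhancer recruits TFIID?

Those positions differ from empty ones by both a fragment and a dye, and I'd be crediting the fragment. Atto633 corresponds to the GST or the peptide, and my empty positions are another control blind to the attachment. This dye has actually been reported to attract Atto565-Tris-NTA. The account is only qualitative, but it means that I could announce recruitment when one label was merely holding another. Whether bleached dye sticks is unknown, and it would certainly still be there.

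So I couldn't conclude that yet. I'll borrow the kinase remedy and cleave. The labelled primer gets an NdeI site about six bases from its 5′ end, provided that the fragment has none. I'll map with little bleaching, digest in the dark, wash and drop any remaining spots before adding TFIID. Free label on cut and uncut DNA should expose any dye contribution. I'll claim recognition only if the cut enhancer binds more TFIID than a cut, scrambled control in the same field.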